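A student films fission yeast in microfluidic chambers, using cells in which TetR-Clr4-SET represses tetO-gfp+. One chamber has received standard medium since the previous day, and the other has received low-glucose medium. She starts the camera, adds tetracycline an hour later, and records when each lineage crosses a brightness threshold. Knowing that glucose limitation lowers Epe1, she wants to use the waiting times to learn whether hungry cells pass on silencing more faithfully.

Compare the chambers in the frames taken before tetracycline, because everything else depends on them.

**1. What should she look for?**
She should fix an off threshold at the 99th percentile of GFP-negative cells and compare full intensity distributions, including an unsilenced control. Low glucose can weaken initial silencing here, unlike epe1Δ, despite increasing spreading at a native boundary. The evidence is limited, so she must measure the shift herself.

**2. Can she correct a shift by dividing the final off fraction by the initial one?**
No. Cells below the threshold may still carry different chromatin in the two chambers. She should report an initial silencing defect and leave inheritance unresolved. A distinct off population could be sorted, checked for H3K9 methylation and followed with and without tetracycline, giving conclusions about that subset only.

**3. If the baselines match, do longer waits mean better memory?**
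Not necessarily, because hungry cells divide more slowly. She can then use the ratio, but should compare it by divisions as well as hours.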